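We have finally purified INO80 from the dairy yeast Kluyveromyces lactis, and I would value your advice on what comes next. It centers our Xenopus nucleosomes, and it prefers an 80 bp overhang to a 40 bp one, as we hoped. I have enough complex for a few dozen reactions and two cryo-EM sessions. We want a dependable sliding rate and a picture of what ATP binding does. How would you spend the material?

The natural move is to freeze grids with the nucleosomes that already work, but I would change the histones first. Saccharomyces INO80 shows the same overhang preference on frog nucleosomes while moving them around 45 times too slowly, and its nucleotide-induced rearrangement stays out of sight. That knowledge rests on a single enzyme, so measure the effect for yours.

1. Prepare K. lactis H2A, H2B and H3. Frog H4 serves well for Saccharomyces, but verify it against a small batch containing all four K. lactis histones.
2. Put the yeast and frog octamers on the same DNA with the 80 bp overhang. Start with 10 nM nucleosomes and 40 nM complex, confirming saturation.
3. Cool both reactions to 10°C so that you catch the rise. Fit the remodeled fraction to y = p + (y0 − p)exp(−kt), with starting value y0, plateau p and rate constant k.
4. Spend both sessions on matched nucleosomes, one with ADP/BeFx and one without. Look for lobe closure and DNA unwrapping, and keep good particles lacking Arp8 module density, since they may be activated.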